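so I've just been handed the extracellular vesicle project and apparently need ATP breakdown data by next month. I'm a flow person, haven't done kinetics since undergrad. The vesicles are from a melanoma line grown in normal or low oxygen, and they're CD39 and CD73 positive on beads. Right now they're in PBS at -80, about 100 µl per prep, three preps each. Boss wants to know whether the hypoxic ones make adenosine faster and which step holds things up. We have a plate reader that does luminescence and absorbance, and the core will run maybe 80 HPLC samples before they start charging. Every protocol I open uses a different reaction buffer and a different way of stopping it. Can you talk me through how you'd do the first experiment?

I'd give each prep ATP and, separately, AMP, then follow the products by HPLC. ATP tests the whole pathway, while AMP tests CD73 alone.

Use 20 mM HEPES at pH 7.4, 140 mM NaCl, 5 mM KCl, 2 mM CaCl2 and 1 mM MgCl2. Thaw the vesicles once on ice, aliquot, and measure protein. Compare equal protein amounts, with particle counts as a cross-check, and equalize the PBS carried into each reaction. That PBS rules out malachite green phosphate assays unless you exchange the buffer.

First find the dose on your plate reader. Try 0.1, 0.3 and 1 µg of vesicle protein in 50 µl with 50 µM ATP at 37°C, and follow ATP by luciferase, diluting into the kit's range. Choose one concentration at which the faster group uses about 20% in ten minutes.

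For the main experiment, run 250 µl reactions with 50 µM ATP or AMP and take 50 µl at 0, 10, 30 and 90 minutes. Stop each in cold perchloric acid at 0.4 M final, spin, neutralize with potassium carbonate, spin again and freeze. Check this with the core first, as cold methanol suits mass spectrometry better. Ask for ATP, ADP, AMP, adenosine and inosine.

Six preps, two substrates and four times make 48 samples. Add eight standards, four vesicle-free controls and four inhibitor controls, using 100 µM POM-1 with ATP to block CD39 and 100 µM APCP with AMP to block CD73. That leaves 16 runs, so spend a few checking one time course before committing the rest.

Compare early slopes of adenosine plus inosine, treating each prep as one replicate. If AMP piles up from ATP, CD73 is the bottleneck. If ATP or ADP lingers and added AMP yields adenosine much faster, it is CD39. ATP and ADP also inhibit CD73, so a lag before adenosine appears is normal. With three preps each, plot every point and expect to resolve only large differences.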